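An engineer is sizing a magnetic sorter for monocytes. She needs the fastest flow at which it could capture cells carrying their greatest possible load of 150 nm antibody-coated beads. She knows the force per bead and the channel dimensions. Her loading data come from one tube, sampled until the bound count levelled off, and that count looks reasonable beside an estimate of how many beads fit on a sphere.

Magnetic drift speed is proportional to bead load, so the limiting flow is too. Any fractional error in capacity passes straight into her design.

Let each cell have capacity C and be offered D beads, of which a fraction f bind well. Binding ends when either space or good beads run out:

b₁ ≈ min(C, fD).

For illustration, if f = 0.05 and D = 10C, binding stops at C/2 with 95% of beads free. Packing estimates are uncertain severalfold and cannot expose that shortfall. Waiting supplies no good beads, whereas each replacement supplies another fD:

bₙ ≈ min(C, nfD).

Thus C is identified only when bₙ₊₁ ≈ bₙ.

She should run one to five 30-minute rounds at 4°C, pelleting between rounds and supplying 70,000–200,000 fresh beads per cell each time. She then washes twice, assays iron, subtracts identically treated antigen-negative cells, and calculates flow from the load that no longer rises.

The reactive fraction is a hypothesis, and this simple model cannot distinguish rounds from one larger dose. She should therefore include a single incubation matched for total dose and time.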